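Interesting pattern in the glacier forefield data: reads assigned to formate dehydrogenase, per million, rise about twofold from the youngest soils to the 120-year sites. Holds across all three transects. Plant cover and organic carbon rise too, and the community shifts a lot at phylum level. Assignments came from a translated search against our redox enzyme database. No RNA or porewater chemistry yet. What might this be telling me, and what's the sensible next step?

My best bet is community turnover, but first check that what's rising is formate dehydrogenase. The complex I subunit NuoG shares its fold without the metal cofactor and is common in aerobes, so a community shift could raise your counts in all three transects. Greater formate supply is plausible too, since roots and litter provide formate and precursors such as oxalate and methanol. Gene abundance only shows potential, though, and age, carbon and plant cover will be hard to separate.

I'd start with the reads you already have, in this order:

- Align all hits to the metal-dependent enzyme with references that include nitrate reductases, other molybdoenzymes and NuoG. Best matches can mislead even with NuoG included, so keep those with cysteine or selenocysteine (often translated as a stop) at the metal-ligand position. Reads missing that site stay unresolved unless they map to a checked gene. Confirm with a reference tree and neighbouring genes, then recount with and without unresolved reads.
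- Normalise to single-copy marker genes or MicrobeCensus genome equivalents, correcting for gene length. Shifts in genome size and eukaryotic DNA can both move counts per million.
- Split the hits by taxon and enzyme type, using contigs or bins where possible. If the rise follows one or two expanding groups, turnover probably explains it. Enrichment within several lineages makes selection for formate use more plausible.
- Compare other gene families. If many redox enzymes double, formate is probably part of a broader metabolic shift.

If the signal survives, incubate young, intermediate and old soils from each transect with carbon-13 formate at matched moisture and temperature, including sterile controls. Follow labelled carbon dioxide over a day, sampling heavily in the first few hours because formate turns over quickly. Express rates per unit biomass as well as per gram, since older soils will probably be faster simply because they hold more cells. Higher rates per unit biomass would support a functional shift.

On your next trip, freeze soil for RNA and filtered porewater for formate, and record pH, which could drive much of the turnover.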